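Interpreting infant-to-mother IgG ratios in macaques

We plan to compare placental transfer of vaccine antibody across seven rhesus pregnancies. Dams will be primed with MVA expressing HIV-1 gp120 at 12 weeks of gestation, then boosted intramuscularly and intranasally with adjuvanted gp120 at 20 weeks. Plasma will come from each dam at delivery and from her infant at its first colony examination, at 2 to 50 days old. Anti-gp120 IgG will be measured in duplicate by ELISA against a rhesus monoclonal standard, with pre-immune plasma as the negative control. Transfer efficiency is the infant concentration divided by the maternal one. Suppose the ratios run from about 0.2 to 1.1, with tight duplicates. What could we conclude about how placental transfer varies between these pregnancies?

Your two samples describe different moments. The dam's value is fixed at delivery, while the infant's is whatever remains 2 to 50 days later. Macaques acquire essentially all their circulating maternal IgG before birth, and milk adds very little, so the concentration then falls through catabolism and dilution as the infant grows. Each ratio is therefore the transfer at birth multiplied by the fraction remaining at sampling.

To explain your whole range, that decline would need to be about 5.5-fold over 48 days, which corresponds to an effective half-life of about 20 days. A rough expectation for infant macaques is two to three weeks, giving a five- to elevenfold fall. With a 20-day half-life, two infants both born at a ratio of 1.15 would read about 1.1 on day 2 and 0.2 on day 50. Identical placentas could thus produce your entire spread, and tight duplicates would only show that the ELISA is precise.

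Real differences are possible too. A boost at 20 weeks comes only three to four weeks before term, so an early delivery could leave fetal levels lagging behind the maternal rise. That could shift the ratios, but it is probably a smaller effect than sampling age and would be hard to separate from it in seven pairs.

You could conclude that vaccine antibody reached the infants, but not that placental transfer differs between pregnancies. Most likely the low ratios will simply belong to the oldest infants. Collect cord blood, or infant plasma within a fixed window of a day or two after birth, paired with the delivery sample. If you must use colony examinations, plot log ratio against age and take a second or third bleed to estimate each infant's decline. Back-extrapolated birth values will be approximate, since a modest half-life error over 50 days can shift them about twofold.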